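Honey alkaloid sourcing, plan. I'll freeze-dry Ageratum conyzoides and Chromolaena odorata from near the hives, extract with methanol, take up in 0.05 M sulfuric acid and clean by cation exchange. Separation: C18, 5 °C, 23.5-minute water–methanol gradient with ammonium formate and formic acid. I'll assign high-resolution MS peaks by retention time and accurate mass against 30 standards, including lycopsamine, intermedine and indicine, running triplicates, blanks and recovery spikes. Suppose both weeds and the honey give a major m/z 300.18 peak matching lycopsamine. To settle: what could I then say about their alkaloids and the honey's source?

Identity: m/z 300.18 fits protonated C15H25NO5, a formula shared by lycopsamine, intermedine, indicine, echinatine and rinderine. Accurate mass cannot separate them, so the name rests entirely on retention time. The cold column helps resolve the three named standards, but it does not establish where echinatine and rinderine elute, and these isomers can overlap on C18.

That gap matters for these plants. Rinderine is a characteristic alkaloid of Chromolaena odorata, and Ageratum conyzoides can contain echinatine as well as lycopsamine. The two weeds could therefore give the same apparent peak from different compounds or mixtures. Blanks, triplicates and recovery spikes would all look fine if that happened.

To resolve it, I need to check whether echinatine and rinderine are among the 30 standards and obtain them if not. I will run all five isomers separately and together, then co-inject them with the extracts. If any overlap, I will use a second separation, such as HILIC or a different mobile-phase pH. MS/MS ion ratios can support the assignment, although the fragments are largely shared. I should also compare the N-oxides at m/z 316.18, since these often dominate in plants while honey holds mostly free bases.

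Source: even a confirmed match would not choose between two weeds that both contain the compound, and other Eupatorieae and Boraginaceae make it too. Attribution needs resolved isomer profiles, preferably from flowers or nectar, supported by pollen analysis and flowering dates.

For now, I could say that both weeds and the honey contain a major lycopsamine-type alkaloid, reported as lycopsamine and/or a coeluting isomer and quantified in lycopsamine equivalents. I could not yet say that they contain the same alkaloid. Both weeds would remain plausible contributors, with neither established as the source.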